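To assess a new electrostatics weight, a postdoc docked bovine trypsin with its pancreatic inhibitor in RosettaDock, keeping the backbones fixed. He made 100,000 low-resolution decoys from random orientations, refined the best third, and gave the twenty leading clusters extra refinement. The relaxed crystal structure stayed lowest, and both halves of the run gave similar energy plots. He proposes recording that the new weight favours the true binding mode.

Neither of his checks supports that conclusion. Extra refinement deepens basins already found, and two halves can agree because both missed the same basin. A decoy must land within roughly 3–4 Å interface RMSD of a funnel to be drawn in, whereas his reference began inside one. A faulty weight could produce this very plot.

He should regenerate the competitors by low-resolution replica exchange in RosettaScripts, using unbiased rigid-body moves and a restraint against drifting. Three temperatures should span bound to unbound states, with about a quarter of swaps accepted. He needs four independent runs of five million steps, swapping and saving at 1,000-step intervals, with the contact reward capped at −10 in two.

After removing the hottest level and interchain scores above +10, he should refine every remaining pose and plot interface energy against interface RMSD beside 1,000 matching native refinements.

I would accept the weight provisionally if replicas keep unbinding and rebinding, the runs fill the same funnels, and the native stays clearly deepest. A clearly deeper rival rejects it, and anything else leaves the question open.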